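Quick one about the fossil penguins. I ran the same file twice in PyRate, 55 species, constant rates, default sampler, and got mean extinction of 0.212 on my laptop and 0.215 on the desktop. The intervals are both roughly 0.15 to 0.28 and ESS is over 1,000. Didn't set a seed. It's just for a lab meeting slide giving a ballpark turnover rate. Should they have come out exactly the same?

No, they shouldn't be exactly the same, and nothing is wrong. PyRate samples the posterior at random, so without a fixed seed each run gives a slightly different mean. A gap of 0.003 is in line with that sampling noise and tiny beside your interval. Matching intervals and ESS over 1,000 are just what you want to see.

For the slide, put "extinction about 0.21 per lineage per million years (95% credible interval 0.15 to 0.28)", assuming your ages are in millions of years. That implies an average species duration of roughly five million years, which may be easier for the room to picture.

If you want a repeatable run later, set -seed, though different software versions can still give small differences between machines.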